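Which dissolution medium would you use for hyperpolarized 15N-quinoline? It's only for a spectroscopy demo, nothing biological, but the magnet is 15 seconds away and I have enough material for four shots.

I'd use degassed methanol, provided your dissolution system is rated for it. Quinoline dissolves readily, stays unprotonated and tumbles quickly, which helps it survive the 15 seconds. Use methanol-d4 if affordable, for the lock and somewhat slower relaxation. About 4 to 5 mL is typical, with the manufacturer's methanol heating settings, vapour extraction and no ignition sources.

There are two good alternatives:

- Ethanol is less toxic for a room full of spectators, although its higher viscosity costs some lifetime.
- For a water-only system, or if methanol gives little signal, use ordinary water with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. Stay below about 20 mM quinoline to avoid droplets, wear goggles and check that your system tolerates hot base.

Avoid acid, even though it helps solubility. Quinoline's pKa is about 4.9, and protonation speeds relaxation and moves the signal roughly 100 ppm upfield. Even in neutral water or D2O, a ring nitrogen like nicotinamide's can relax within seconds at low field, possibly through proton exchange. Strong base doesn't always help and quinoline may differ, so test it before the demo. Flush out any acidic residue from earlier runs.

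Rehearse with solvent blanks and shim on a matching tube. Carry the sample in a magnetic carrier, since the low-field stretch is where you risk losing most. On the first shot, start acquiring before the tube arrives, using 10° pulses every two seconds and a window covering 150 to 350 ppm. That gives you the shift and lifetime, leaving one shot for adjustments, one for the demo and a spare.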